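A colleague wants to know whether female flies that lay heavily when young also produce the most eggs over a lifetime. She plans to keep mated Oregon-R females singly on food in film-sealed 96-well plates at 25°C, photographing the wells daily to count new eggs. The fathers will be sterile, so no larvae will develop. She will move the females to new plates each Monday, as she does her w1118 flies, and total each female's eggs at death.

The Monday routine is borrowed from w1118, which reaches normal lifespans with weekly plate changes. That tolerance cannot be assumed for Oregon-R females. Males of their strain survive four weeks less well on weekly changes than on changes every 2–3 days. Whether the females do likewise needs checking, since any death caused by housing would cut short a lifetime egg total.

She should supply fresh plates every 2–3 days by default, to all females alike. To justify a weekly routine, she would first keep at least two plates of these females on each schedule for four weeks, using her own food and film and counting deaths on matching days. Poorer survival in the weekly plates would rule that routine out. Equally high survival would support it for a four-week assay.

Her question covers the whole of life, however, and even frequent changes may not match vial survival. She should therefore start with three changes a week, keep single females in ordinary vials alongside, and move the assay to vials if the plated females die sooner.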